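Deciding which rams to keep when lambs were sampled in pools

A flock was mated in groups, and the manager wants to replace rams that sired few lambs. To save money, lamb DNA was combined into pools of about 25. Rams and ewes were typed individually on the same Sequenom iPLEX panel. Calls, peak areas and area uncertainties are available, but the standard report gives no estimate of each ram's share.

**Cause.** Shares must be fitted from pool frequencies, and raw peak ratios can distort these. Stray area at an absent allele can mimic a contribution from a ram that carries it.

**Remedy.**

1. Replace every area with area minus uncertainty, for adults and pools. Homozygote clusters can become much tighter, while heterozygotes move very little.
2. Exclude assays whose corrected areas total less than about 3, and zero any negatives left. Calculate p = atan2(corrected B, corrected A)/(π/2) in radians.
3. At each SNP, anchor frequencies of 0, 0.5 and 1 to the adults' AA, AB and BB means. Interpolate pools linearly and clamp at the outer anchors. Adjusting for heterozygote imbalance alone fails when a homozygote cluster lies well inward.
4. Fit frequencies by nonnegative least squares on the average of each ram's frequency and his ewes' mean. Weight SNPs by the squared Welch t between the bracketing clusters, and rescale shares to total one.

**Before culling.** Expect only rough shares from about 50 SNPs and a dozen rams. Subtraction's benefit to final accuracy is untested, so confirm that clusters tighten and check one pool against its individually typed lambs.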